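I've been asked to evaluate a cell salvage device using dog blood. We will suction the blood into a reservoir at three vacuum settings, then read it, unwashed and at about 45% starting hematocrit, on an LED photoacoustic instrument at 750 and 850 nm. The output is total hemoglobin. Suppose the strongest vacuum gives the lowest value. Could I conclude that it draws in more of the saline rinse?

What bothers me is that the treatment could alter the sample's structure as well as its concentration. An optical reading from a dense suspension can depend on whether the absorber is enclosed or dissolved. Losing the enclosures reduces scattering, which may change where light deposits its energy, although the explanation isn't established.

Hard suction can tear red cells. If that lowers the signal here, I would call it dilution and adjust the rinse, while leaving a damaging vacuum setting in use.

Concentrated human blood loses about 1% of its apparent hemoglobin per percent lysed in near-infrared photoacoustics, with the true total unchanged. The reading behaves like intact-cell hematocrit. I can't assume that slope for dog cells and LEDs, so I'll measure it by blending each dog's unsuctioned blood with its clarified lysate, from 0 to 30%.

Each reservoir sample also gets a chemical total hemoglobin assay and a spun hematocrit. Dilution should lower both together, whereas lysis should lower only the hematocrit. Where the total holds steady, I'll use the calibrated drop from that dog's baseline to estimate lysis.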